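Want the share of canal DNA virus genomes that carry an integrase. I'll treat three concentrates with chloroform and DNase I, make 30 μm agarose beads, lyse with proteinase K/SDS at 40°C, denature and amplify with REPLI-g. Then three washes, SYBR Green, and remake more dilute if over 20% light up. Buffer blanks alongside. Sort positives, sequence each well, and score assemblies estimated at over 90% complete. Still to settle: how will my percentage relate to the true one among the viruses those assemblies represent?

The percentage should be close to the true one, since each scored assembly covers nearly a whole genome and an integrase gene will usually be there to see.

Missing sequence could pull it down. REPLI-g amplifies single molecules unevenly, so an integrase could fall in a gap. With over 90% recovered, though, and gaps placed roughly at random, I should lose at most about one integrase in ten, and fewer when assemblies are nearly finished. A true 30% would read as roughly 27–30%. Completeness is only an estimate, but it would have to be badly overstated to alter that picture.

Shared beads could push it up by crediting one virus with another's gene. At 20% positive, Poisson loading puts two or more genomes in roughly 11% of the lit beads. Unrelated genomes normally assemble separately, so scoring the integrase on the viral genome itself takes care of most of this. DNase and the blanks cover free DNA and reagent contamination.

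Chloroform sensitivity and the amplification's preference for small circular genomes affect which viruses get into the set. That would matter for extrapolating to the whole canal, but it doesn't change whether the recovered viruses carry an integrase.

For the viruses those assemblies represent, my figure will be a good estimate, probably slightly low. I'll report it for each concentrate, with counts and a binomial confidence interval.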